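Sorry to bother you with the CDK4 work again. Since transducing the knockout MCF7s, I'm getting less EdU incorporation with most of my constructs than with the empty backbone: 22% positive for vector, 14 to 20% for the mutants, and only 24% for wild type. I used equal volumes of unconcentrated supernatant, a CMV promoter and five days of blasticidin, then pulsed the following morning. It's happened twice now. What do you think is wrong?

My best bet is that your mutants are competing with a compensating kinase. The knockout has probably adapted to use CDK6 or CDK2, so wild type adds little, while impaired CDK4 ties up cyclin D. Vector cells would keep that compensation, so even an ordinary loss-of-function mutant could fall below them. Unequal titers could also contribute, leaving some cultures sparse and stressed after blasticidin.

Next time, titer the viruses, infect at an MOI near 0.3, and replate at equal density for 48 to 72 hours without drug before pulsing. Include kinase-dead D158N and blot for CDK4, CDK6 and phospho-Rb. If the deficit disappears, it was probably selection stress or excess expression. If it persists and D158N also falls below vector at matched expression, competition is likely. D158N is then your proper zero, with vector reported separately.

To widen the rescue window, try CDK6 knockdown, or acutely deplete CDK4 in parental cells carrying resistant constructs.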